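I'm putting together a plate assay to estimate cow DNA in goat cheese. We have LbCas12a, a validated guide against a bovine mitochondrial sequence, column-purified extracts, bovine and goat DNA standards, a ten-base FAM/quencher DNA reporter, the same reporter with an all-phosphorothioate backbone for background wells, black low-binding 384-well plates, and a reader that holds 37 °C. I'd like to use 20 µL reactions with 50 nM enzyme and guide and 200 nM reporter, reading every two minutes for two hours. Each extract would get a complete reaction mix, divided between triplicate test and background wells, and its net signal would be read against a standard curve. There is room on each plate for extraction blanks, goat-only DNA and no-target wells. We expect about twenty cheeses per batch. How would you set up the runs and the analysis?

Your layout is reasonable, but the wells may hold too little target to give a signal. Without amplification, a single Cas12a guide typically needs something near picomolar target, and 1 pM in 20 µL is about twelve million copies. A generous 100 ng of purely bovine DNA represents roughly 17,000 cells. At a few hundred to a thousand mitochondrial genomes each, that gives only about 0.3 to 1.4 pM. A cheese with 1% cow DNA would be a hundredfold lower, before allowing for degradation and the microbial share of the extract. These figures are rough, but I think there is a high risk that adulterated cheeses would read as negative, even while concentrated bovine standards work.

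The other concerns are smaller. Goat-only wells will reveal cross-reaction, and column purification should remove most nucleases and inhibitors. A background well, however, is only useful if the reaction being measured cannot happen in it. Yours contain active Cas12a whenever cow DNA is present, and a backbone described as nuclease resistant may simply be cut more slowly. Subtracting those wells therefore risks removing true signal, with the largest loss in the most adulterated cheeses. Labs differ on how well phosphorothioate holds up, so compare yours with and without abundant target over the full read to see whether it leaks.

I would avoid depending on it by using the DNA reporter throughout and leaving the guide out of each extract's background triplicate. Those wells still capture extract fluorescence and stray nucleases. Because target is probably scarce, first amplify extracts, blanks and bovine-in-goat standards together, stopping the PCR before plateau. Each batch needs 120 sample wells and fits on one plate with its controls. Subtract no-guide slopes from early test slopes, read them against that plate's standards, and report bovine DNA equivalents, marking anything under the lowest reliable standard as below quantification.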